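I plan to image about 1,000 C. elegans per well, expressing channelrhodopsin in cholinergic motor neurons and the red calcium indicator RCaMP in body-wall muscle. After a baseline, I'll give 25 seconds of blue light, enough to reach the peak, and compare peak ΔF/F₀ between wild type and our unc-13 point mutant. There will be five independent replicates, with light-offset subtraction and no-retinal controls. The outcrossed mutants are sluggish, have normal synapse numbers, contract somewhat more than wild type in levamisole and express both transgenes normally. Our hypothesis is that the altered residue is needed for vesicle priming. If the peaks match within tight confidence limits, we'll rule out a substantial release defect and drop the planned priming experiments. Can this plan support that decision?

Your decision depends on whether a substantial release defect would have to lower the peak. Light-offset subtraction and no-retinal controls address optical artefacts, while normal transgene expression and synapse numbers remove two obvious differences between the strains. With about 1,000 worms per well and five replicates, you could well get tight limits.

But the signal passes through the muscle, and your strains already differ there. Levamisole acts directly on muscle acetylcholine receptors, bypassing release, and the mutants contract more. That suggests their muscle may respond more strongly to a given amount of transmitter, as could happen in compensation for weak input. Less release onto more responsive muscle could give the same calcium peak. The levamisole difference is modest, but it doesn't tell you how much loss could be hidden at the synapse.

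The stimulus adds to the problem. Priming determines how many vesicles are ready to fuse and how quickly they are replaced. Over 25 seconds of strong drive, a synapse can draw on many rounds of replenishment, and accumulated presynaptic calcium can itself accelerate priming. Meanwhile, muscle calcium or RCaMP may approach a ceiling. A mutant with much weaker initial release could therefore reach the same peak, only later. Tight limits would show that the peaks are alike without showing that release is, and the sluggishness gives you reason to take a hidden defect seriously.

A shorter flash would reduce the ceiling problem, but you would still be reading release through muscle that may be more sensitive.

Matching peaks therefore cannot support dropping the priming experiments, so keep them. Measure the readily releasable pool with hypertonic sucrose at the neuromuscular junction, and scale the response by each strain's miniature event size so that greater postsynaptic sensitivity cannot conceal fewer primed vesicles.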